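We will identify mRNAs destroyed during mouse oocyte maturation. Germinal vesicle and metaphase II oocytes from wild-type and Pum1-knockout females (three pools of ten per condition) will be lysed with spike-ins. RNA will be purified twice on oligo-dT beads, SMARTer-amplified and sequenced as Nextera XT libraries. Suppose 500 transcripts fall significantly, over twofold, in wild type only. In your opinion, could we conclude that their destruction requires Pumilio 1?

No. This design cannot distinguish destruction of an mRNA from shortening of its poly(A) tail.

In most cells, deadenylation is quickly followed by decay, so the distinction would matter little. Oocytes, however, hold short-tailed mRNAs stably and remodel tails extensively during maturation. An intact transcript whose tail has shortened will be recovered poorly in both rounds of oligo-dT purification, and oligo-dT priming in SMARTer adds to the bias. Pumilio proteins recruit deadenylases, so tail shortening in wild type alone is a very plausible source of the 500 decreases. Spike-ins correct for overall recovery, but their fixed tails cannot correct for this.

The authors should measure transcript bodies in unselected RNA, using random-primed sequencing or RT-qPCR with spike-ins, and assay tail lengths for selected candidates. They should also test the genotype-by-stage interaction, since significance in only one genotype does not establish a difference between them. Transcripts passing that test in the present design would show Pum1-dependent loss from the polyadenylated pool, which may or may not involve destruction.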